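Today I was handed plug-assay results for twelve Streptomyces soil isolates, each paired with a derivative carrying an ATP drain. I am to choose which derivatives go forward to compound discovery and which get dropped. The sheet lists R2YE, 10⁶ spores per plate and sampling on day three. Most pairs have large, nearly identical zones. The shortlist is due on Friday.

I should retest at about 10³ spores per plate before dropping anything. At a million spores, the controls are probably starving and making antibiotics anyway, so I could discard derivatives whose drain works well. I will shortlist from conditions where both partners grow consistently and the control's zone stays small. Apparent ties need LC-MS, since equal zones can hide different chemistry. Reports on this crowding effect are limited and mixed, so I will also plate 10⁴ and 10⁵ spores to see whether our controls respond. Friday's list will be provisional.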